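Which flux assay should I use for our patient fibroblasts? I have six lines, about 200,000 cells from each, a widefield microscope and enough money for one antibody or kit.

I'd buy one good LC3B antibody and count endogenous puncta by immunofluorescence, with and without bafilomycin A1. It needs few cells, and fibroblasts are flat enough to image well on a widefield. Choose a rabbit antibody validated for both staining and blotting. I'm assuming you can borrow a fluorescent secondary and a little bafilomycin.

Seed about 10,000 cells per 12 mm coverslip, or 3,000 to 4,000 per well in an imaging 96-well plate, and treat a day or two later while they're still subconfluent. Use four conditions: full medium and EBSS, each with DMSO or 100 nM bafilomycin, for two hours. One coverslip per condition in three separate experiments takes 120,000 cells per line, leaving some for a pilot and a secondary-only control. Refresh the medium the evening before, and match passage and density, since senescence and crowding both alter autophagy.

Fix in methanol at -20°C for ten minutes, block in 3% BSA, and start with the antibody at about 1:200. Inverting coverslips onto 30 µl drops on Parafilm makes the vial last. Image at least 50 cells per condition with a 60x or 63x oil objective at fixed exposure, choosing fields in the DAPI channel, and count in Fiji or CellProfiler with the same settings throughout.

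Flux is the increase in puncta per cell with bafilomycin. High starting counts that barely rise suggest impaired clearance, while low counts that barely rise suggest poor formation. Record cell area too, as fibroblast size varies widely. If all six lines are from patients, borrow two or three matched healthy controls, and treat the donor as the unit when comparing groups.

If puncta are too crowded to count and you can expand the cells, use the same antibody for an LC3-II blot on a 15% gel with PVDF. Chloroquine at 50 µM for two hours is a cheap substitute for bafilomycin, though it can itself induce LC3 lipidation. I'd skip dye kits, which are less specific.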